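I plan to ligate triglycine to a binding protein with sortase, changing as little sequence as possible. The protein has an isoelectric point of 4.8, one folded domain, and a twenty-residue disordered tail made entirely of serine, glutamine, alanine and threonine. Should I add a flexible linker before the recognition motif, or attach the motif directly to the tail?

People often worry about crowding by the folded domain, but twenty disordered residues give ample clearance. The subtler question is what the enzyme meets beside its site, since local sequence can slow a reaction at a fully exposed position. With sortase, a cluster of aspartates and glutamates immediately before the motif can leave ligation unfinished after hours, possibly by hampering entry of the motif's leucine into its pocket. Such tails merit a glycine spacer despite their flexibility.

Your low isoelectric point brings that to mind, but the effect needs acidic residues at the junction, and your tail contains none. A linker would add foreign sequence to separate the motif from a cluster that isn't there. Attach the motif directly, keep the customary extra glycine after it, and run the ligation by your normal protocol.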